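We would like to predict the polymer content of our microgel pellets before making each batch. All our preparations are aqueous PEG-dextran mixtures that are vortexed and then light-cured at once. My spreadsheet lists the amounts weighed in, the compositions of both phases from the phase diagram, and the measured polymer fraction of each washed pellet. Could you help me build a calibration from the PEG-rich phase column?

That column assumes equilibrium, while your gels set when the phases are probably still partly homogenized. Use the weighed amounts to calculate overall PEG, P, as a percentage of total mixture mass. Fit pellet fraction = a + bP, using identically packed batches spanning at least twofold in P, and predict only within that span. Keep curing promptly, as a long pause raises polymer content. This relationship has had little testing, so confirm that recipes with matching P but different PEG-rich compositions give you similar pellets.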